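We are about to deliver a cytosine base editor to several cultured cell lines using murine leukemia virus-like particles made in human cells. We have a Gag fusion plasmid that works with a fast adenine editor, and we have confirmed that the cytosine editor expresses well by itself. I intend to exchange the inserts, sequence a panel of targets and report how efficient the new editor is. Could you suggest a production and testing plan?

Build two fusions, one with native Gag and one with Gag codon-optimized for human cells. Keep their amino acids, all other elements and the Gag-Pol helper identical. A simple insert exchange can understate an editor severalfold, because Gag's coding sequence affects supply of the whole fusion. Expression alone cannot reveal this, and a fast adenine editor may work despite it.

Produce the pair together, using 4,400 ng guide, 3,375 ng helper, 1,125 ng fusion and 400 ng envelope plasmid for each 75 cm² flask. Determine editor and p30 by ELISA, and use their ratio to judge loading. Obtain both dose curves, then compare each target at a matched dose.

When cargo and editing climb together, adopt the recoded version. When cargo does not climb, check expression and retitrate fusion against helper. When editing alone stays flat, look at guide loading, release, uracil repair and deamination.

Recoding roughly doubles AncBE4max cargo, but other editors are untested, and nearly complete editing leaves little to gain. Attribute your reported efficiencies to the specific formulation.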